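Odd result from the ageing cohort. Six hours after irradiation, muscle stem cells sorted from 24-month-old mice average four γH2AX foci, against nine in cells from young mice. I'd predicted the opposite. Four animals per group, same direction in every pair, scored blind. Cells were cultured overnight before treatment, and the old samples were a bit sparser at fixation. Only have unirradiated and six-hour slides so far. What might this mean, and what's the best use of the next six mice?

My best bet is that the young cells were further into activation. Old satellite cells enter the cycle more slowly, and S/G2 cells have more DNA to break, plus replication-associated foci. The sparser old cultures fit that.

The alternatives are weaker γH2AX signalling, loss of the most damaged old cells, or faster repair, which one time point can't distinguish. First, compare baseline foci, integrated DAPI intensity and cell density on your existing slides. Sparseness only after irradiation would suggest selective loss.

I'd use three young and three old mice, processed in pairs and plated equally in small imaging wells:

- Fix unirradiated cells and a time course at 30 minutes, 6 and 24 hours. Equal early counts with a steeper decline show faster foci clearance, while fewer early foci suggest signalling or DNA content.
- Pulse EdU for an hour before irradiation and compare EdU-negative, 2N cells. If the gap vanishes, cell cycle explains it.
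- Count cells before irradiation and at fixation, and stain for Pax7 and cleaved caspase-3 to check purity and death.
- If yields allow, irradiate some freshly sorted cells, before activation diverges.

If cells are scarce, prioritise 30 minutes and six hours with EdU, and analyse by mouse. Should the difference survive, run neutral comets on both age groups before calling it better repair, since foci can clear while breaks remain. Use a dose that gives clear initial tails, as comets can't detect a handful of breaks.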